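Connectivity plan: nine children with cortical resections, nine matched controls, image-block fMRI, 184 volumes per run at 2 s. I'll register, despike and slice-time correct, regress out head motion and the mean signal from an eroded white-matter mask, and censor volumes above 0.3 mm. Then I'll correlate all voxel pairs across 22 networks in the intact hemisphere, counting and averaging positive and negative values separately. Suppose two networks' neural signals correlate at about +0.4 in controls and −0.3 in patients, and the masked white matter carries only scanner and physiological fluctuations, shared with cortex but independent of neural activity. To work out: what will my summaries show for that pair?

My first question is whether the regression could manufacture the negative correlation. Global signal regression can, because the regressor contains the networks' own activity, so removing it pushes their residuals in opposite directions. Here the eroded white-matter signal is independent of neural activity. Regressing it out removes shared contamination that would otherwise push correlations upward. Chance overlap with a neural time course across 184 volumes should remove only around one or a few percent of its variance, far too little to turn +0.4 into −0.3. Even if the mask differs in children with resections, that holds as long as it carries no neural signal, as supposed.

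Next I ask what else differs between the groups. Patients may move more and lose more volumes, and noise doesn't cancel when I split values by sign. With autocorrelation, I estimate a sampling error of roughly 0.1 to 0.15 per voxel pair, and somewhat more after heavy censoring. Independent voxel noise also shrinks correlations: if half of each voxel's variance is network signal, the two values become about +0.2 and −0.15. Some pairs will then cross zero, and averaging only those will give a small opposite-sign mean even without a real opposite-sign subpopulation. Unequal noise could alter the counts and magnitudes, so I would compare retained volumes, but it would not reverse the dominant sign.

I therefore expect controls to show mostly positive voxel pairs, with a positive mean somewhat below +0.4 and a minority of weak negative values. Patients should show mostly negative pairs, with a negative mean somewhat weaker than −0.3 and a minority of weak positive values. The exact sizes depend on voxel noise, but the summaries should recover the real reversal from positive to negative coupling, and the white-matter regression can stay as planned.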